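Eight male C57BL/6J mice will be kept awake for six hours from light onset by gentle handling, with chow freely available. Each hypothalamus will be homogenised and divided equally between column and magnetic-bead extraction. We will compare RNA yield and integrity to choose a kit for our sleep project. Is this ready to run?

An energy-sensing tissue is being sampled after a treatment that can disturb energy balance. Whenever compared samples differ in nutrition as well as treatment, one influence can be mistaken for the other. Mice kept awake like this can lose about 5% of their weight, or more than double their intake. Reports are mixed, so anyone comparing them with sleepers should check intake and time-matched weight, then add a fasted sleeping group for weight loss or match food for overeating.

That confusion requires a difference in energy state between the things compared. Here there is none, because both kits receive the same homogenate, with the same history of sleep and meals. The plan is ready. Leave the chow in place, add no groups, and analyse the extractions as pairs.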